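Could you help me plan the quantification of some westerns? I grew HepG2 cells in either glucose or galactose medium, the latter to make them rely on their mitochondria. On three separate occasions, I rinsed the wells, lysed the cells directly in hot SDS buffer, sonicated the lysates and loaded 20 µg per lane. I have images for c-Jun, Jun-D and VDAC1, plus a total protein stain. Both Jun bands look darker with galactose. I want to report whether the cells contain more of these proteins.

Ordinary normalized densitometry will answer this. These two proteins need special care when they serve as nuclear markers in a fractionation. Both also occur in HepG2 mitochondria, so nuclear contamination must then be judged with histone H3. You dissolved entire cells in SDS, however, and are asking about total abundance. Every compartment contributes to each lane, and there is no fraction whose purity needs checking.

1. Choose unsaturated images, and use a dilution series of one lysate to confirm that your loading lies within the linear range.
2. Measure each Jun band and subtract its local background, treating all lanes alike.
3. Divide each value by the total protein signal for that lane. Avoid VDAC1 as the denominator, because the medium may alter mitochondrial content.
4. Within each independent experiment, divide the normalized galactose value by the glucose value.
5. Plot all three ratios, and calculate the mean and confidence interval on the log scale.

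Report the outcome as the fold change in total cellular c-Jun and Jun-D. You need no additional compartment marker.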